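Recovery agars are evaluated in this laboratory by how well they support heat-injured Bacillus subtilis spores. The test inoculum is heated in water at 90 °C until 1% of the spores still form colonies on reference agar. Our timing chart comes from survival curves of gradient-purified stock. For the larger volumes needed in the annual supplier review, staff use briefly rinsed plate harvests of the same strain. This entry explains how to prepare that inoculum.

1. Set the chart aside for rinsed harvests. They tolerate wet heat better than purified spores, even with equal core water, calcium dipicolinate and germination rates. The charted time may leave too many survivors, so the agars would be judged on a less demanding inoculum than intended.

2. Run a time course on the rinsed stock in water at 90 °C, using the working concentration and vessel. Plate on reference agar, because that defines the target.

3. Graph log10(survivors/starting count) and take the time at −2. Read it from the curve, since a shoulder makes twice the D-value misleading.

4. Confirm about 1% survival in a fresh aliquot before plating the candidate agars. Avoid adding a safety margin, as overshooting also spoils this inoculum.

5. Give every supplier's agar the same heated suspension. Otherwise, differences in spore cleanup could pass for differences in agar quality.

6. Log washes, storage and preheating, and retime after changes. The purity effect is documented for only a few strains and has no standard correction, so your own curve must supply its size.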